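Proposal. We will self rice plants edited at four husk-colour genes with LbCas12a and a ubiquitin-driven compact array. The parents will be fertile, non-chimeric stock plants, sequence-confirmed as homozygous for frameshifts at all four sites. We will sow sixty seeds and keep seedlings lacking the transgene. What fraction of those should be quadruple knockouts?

Review. Losing the transgene won't undo the knockouts, since the frameshifts are in the plant's own genes. I did pause over the reliance on an enzyme to prepare its own guides, because having an ability doesn't ensure an efficient construct. In rice, compact arrays can yield far fewer complete knockouts than a dedicated Pol II cassette with ribozymes around each crRNA. The cause is unknown and labs differ, so anyone making new lines should check it.

For that weakness to matter, however, some editing must remain to be done. Your parents already carry frameshifts in all eight alleles, and have no intact copy to transmit, however rarely the construct produces such plants. Expect all selfed offspring to be quadruple knockouts, and sow as proposed.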